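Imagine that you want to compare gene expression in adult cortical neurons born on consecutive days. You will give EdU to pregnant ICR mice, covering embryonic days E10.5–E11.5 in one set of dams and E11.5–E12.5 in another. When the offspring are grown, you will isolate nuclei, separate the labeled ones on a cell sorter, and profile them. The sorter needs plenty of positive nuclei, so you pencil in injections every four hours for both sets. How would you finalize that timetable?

Start from the fact that every nucleus you sort must come from a mouse that survived birth and nursing. Frequent dosing looks attractive because one pulse marks only a few hours of DNA synthesis, and identical schedules look like good design. But these two days differ sharply in ICR mice. With injections every four hours on the earlier day, somewhat more than half the pups become adults. With frequent injections on the later day, probably at that same interval, almost all are stillborn or abandoned. Half of your comparison would all but vanish.

Why? The likely explanation is that the accumulated burden of EdU or handling is less well tolerated on the later day, though differences among batches of dams or their care could also be responsible.

So write two timetables. For E10.5–E11.5, give six intraperitoneal injections of 15 mg/kg, four hours apart, and allow for losing roughly two pups in five. For E11.5–E12.5, in the other dams, give four injections of 15 mg/kg, six hours apart. That schedule yields adults, so put it in your protocol.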